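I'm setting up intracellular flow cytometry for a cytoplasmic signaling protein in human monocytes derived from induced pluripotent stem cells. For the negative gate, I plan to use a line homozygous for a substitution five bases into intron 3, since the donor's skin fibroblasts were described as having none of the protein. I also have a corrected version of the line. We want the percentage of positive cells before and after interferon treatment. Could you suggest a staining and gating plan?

Plan on your mutant monocytes containing some protein. A change at the fifth intronic base can weaken splicing without abolishing it, and the fibroblast result may not hold in monocytes. The cytometer will detect any product that retains the epitope, including one missing an exon. Setting the gate above that signal would classify dim but truly positive cells as negative.

1. Obtain a validated deletion, ideally in the same background, and differentiate it alongside the mutant and corrected lines. This control matters most.

2. Prepare untreated and interferon-treated samples of all three. Fix, permeabilize and stain them together with an antibody against total protein, then acquire them with identical settings.

3. Set each condition's gate on its deletion sample.

4. Compare median fluorescence. Mutant staining reproducibly above the deletion indicates residual protein. Estimate its fraction as (mutant − deletion) / (corrected − deletion).

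The mutation's position cannot tell us how much remains, and staining cannot establish function. If the mutant matches the deletion under both conditions while corrected cells stain clearly, it can serve as your negative control with this antibody.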